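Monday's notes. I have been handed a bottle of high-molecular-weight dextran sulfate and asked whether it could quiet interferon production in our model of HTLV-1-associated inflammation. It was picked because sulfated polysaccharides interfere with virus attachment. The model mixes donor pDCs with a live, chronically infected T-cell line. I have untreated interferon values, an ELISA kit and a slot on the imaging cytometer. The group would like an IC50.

An IC50 presumes the curve goes down, and I doubt I can presume that. Our virus is lodged in matrix on the cell surface, where a competitor may never reach it. Heparin can actually increase pDC contacts and interferon in this arrangement, probably by sticking to both sides. Dextran sulfate is also long and highly charged. The heparin evidence is slim and may not carry over, so I need a design that reveals either direction.

I will split each donor's pDCs across a dose series, with 20,000 of each cell type per well. One plate gets fixed at 4–5 hours, for true pairs divided by pairs plus both kinds of single cell. Its twin gives interferon at 20–24 hours. The envelope's receptor-binding domain will show whether I can detect inhibition, and a TLR7 agonist with and without polymer will expose direct effects on pDCs.

If contacts and interferon climb with a steady agonist response, I will report probable adhesion and no IC50. Any antiviral claim must wait for a separate transmission readout.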